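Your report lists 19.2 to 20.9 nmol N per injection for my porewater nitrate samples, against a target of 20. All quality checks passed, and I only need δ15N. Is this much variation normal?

Yes, that is normal. Your injections are all within 5% of the target, which is good agreement. Injection volumes are calculated from each sample's measured nitrate concentration, so small uncertainties in that measurement and in the volume delivered readily produce a spread of a few percent.

It won't meaningfully affect your δ15N. The measurement is an isotope ratio, and the reason for aiming at 20 nmol is to keep samples and standards similar in size, so that the blank and any size dependence of the instrument affect them alike. Between 19.2 and 20.9 nmol, those differences are negligible beside the usual analytical precision of about 0.2‰.

With the quality checks passed, you can use the values as reported, with no reruns or extra correction. For your methods section, give the nominal 20 nmol N injection size, the reference materials and the reported precision.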